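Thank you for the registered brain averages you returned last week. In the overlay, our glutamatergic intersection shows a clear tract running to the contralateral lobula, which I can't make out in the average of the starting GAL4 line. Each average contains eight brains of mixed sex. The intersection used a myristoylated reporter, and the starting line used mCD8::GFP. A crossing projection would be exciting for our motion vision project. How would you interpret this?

Most likely the tract is in both. Myristoylated reporters often label thin axons better, and averaging blurs faint tracts. However, an intersection is a different genotype and can label cells outside the pattern you see in its parent. Inspect the sixteen unregistered stacks first.

- If it appears faintly in the parent brains, averaging hid it.
- If only a few intersection brains have it, suspect a bright outlier, variable labelling or a sex difference, and score the sexes separately.
- If it is consistently exclusive to the intersection, cross the parent to the same myristoylated reporter and image identically. Continued absence suggests your intersection adds cells, perhaps through developmental or ectopic expression. Check for leak in siblings lacking GAL4 or, for a flip-out, Flp.

The projection could be real in any of these cases. Before building on it, trace single cells from soma to lobula with MultiColor FlpOut and look for a match in FlyWire.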